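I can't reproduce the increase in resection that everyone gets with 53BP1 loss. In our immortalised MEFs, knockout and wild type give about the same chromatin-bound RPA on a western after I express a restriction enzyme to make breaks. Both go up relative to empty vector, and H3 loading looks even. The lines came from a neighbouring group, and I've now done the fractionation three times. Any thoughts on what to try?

My best bet is that the western can't see the difference. Chromatin-bound RPA includes a large contribution from replication forks and averages over cells with very different amounts of enzyme. Continuous cutting can also drive both lines to a ceiling, while the effect of losing 53BP1 is often modest and clearest in G0/G1. I'd switch to a single-cell readout rather than fractionate again.

First, though, check the lines, as it only takes a couple of days. Blot for 53BP1, and stain for 53BP1 and RIF1 foci an hour after irradiation. The wild type should form both and the knockout neither. This catches a mix-up, a mixed population or a wild type that doesn't recruit RIF1.

Then give both lines a synchronous dose of breaks, say 2, 5 and 10 Gy, or a neocarzinostatin pulse, and collect at one, two and four hours alongside untreated cells. Add 10 µM EdU for 30 minutes before damage. Pre-extract with 0.2% Triton on ice for about five minutes, fix, and stain for RPA2, γH2AX, EdU and DNA. Compare RPA within G1 and G2 separately, by flow or microscopy. MEFs lift easily during extraction, so use coated coverslips. If you need to keep the enzyme, stain for its tag and compare cells with matched expression at the earliest useful time, since unequal delivery could cancel a real difference.

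If a difference appears only after gating, cell cycle mix was hiding it, and if it appears only at low doses or early times, you were saturating the response.

If they still match, suspect the pairing, because independently immortalised MEFs differ in much more than one gene. Put 53BP1 back into the knockout, or make a fresh CRISPR knockout pool from your wild type. Include CtIP knockdown to show that your signal depends on resection. Finally, 53BP1 loss may lengthen tracts more than it increases the number of resected ends, so my fallback would be ER-AsiSI with resection qPCR at several distances from a break, in arrested cells.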